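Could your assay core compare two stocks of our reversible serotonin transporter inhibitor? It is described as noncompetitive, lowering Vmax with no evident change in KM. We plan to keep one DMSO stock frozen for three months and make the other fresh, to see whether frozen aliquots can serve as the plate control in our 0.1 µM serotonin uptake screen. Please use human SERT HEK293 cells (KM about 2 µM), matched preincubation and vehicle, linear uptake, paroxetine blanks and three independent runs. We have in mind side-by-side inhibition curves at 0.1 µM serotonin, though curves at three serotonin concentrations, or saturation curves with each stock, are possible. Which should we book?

At 0.1 µM, serotonin is at one twentieth of its KM, so uptake is nearly proportional to Vmax divided by KM. An inhibitor that lowers Vmax reduces that uptake by the same fraction, and low substrate does not hide its effect. Loss of active compound during storage would appear as a shift of the inhibition curve towards higher nominal concentrations.

Suppose the two curves overlap. A degraded stock could match a fresh one at a single saturating dose, but full curves include the steep region where lost potency shows. Substrate depletion or background uptake could compress a difference, but linear uptake and paroxetine blanks address both. A breakdown product might happen to be equally potent, or the mechanism might be less purely noncompetitive than described. Neither would undermine a plate control, whose job is to give reproducible inhibition under the very conditions being tested. Overlap would support functional equivalence in this screen, within the precision of the assay, which is all that is needed.

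Suppose instead that the curves separate. Unequal DMSO or equilibration time could do that without any deterioration, but vehicle and preincubation are matched. Variation in transporter expression between days affects both stocks together when they are run side by side, and three independent runs show whether a shift exceeds ordinary dilution scatter. A weighing difference between the stocks could contribute a small constant offset, but it would carry through all three proposed designs equally. A substantial, reproducible loss of potency would count against the frozen aliquots whether the cause was decomposition or precipitation.

Curves at three serotonin concentrations would test how inhibition depends on substrate, and saturation curves would separate effects on Vmax and KM. Both address mechanism, largely at concentrations the screen will never use, and neither would change the decision about storage. Book the side-by-side inhibition curves at 0.1 µM serotonin, with the controls and three runs as specified.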